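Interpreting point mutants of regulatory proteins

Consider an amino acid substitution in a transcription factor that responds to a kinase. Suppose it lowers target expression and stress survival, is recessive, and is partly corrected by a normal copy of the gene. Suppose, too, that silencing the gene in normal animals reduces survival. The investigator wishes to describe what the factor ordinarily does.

These observations can also come from a gain of function that holds targets down. Silence the gene in both mutant and wild type, with empty-vector controls, and score expression separately from survival. Restored expression shows that the mutant product causes the defect. A good first bet is then a repressor that misses its kinase's signal. Learn the normal role from nulls, measured with and without the stimulus. Call the substitution a loss of function only when verified silencing fails to reverse it and it is no worse than a null.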